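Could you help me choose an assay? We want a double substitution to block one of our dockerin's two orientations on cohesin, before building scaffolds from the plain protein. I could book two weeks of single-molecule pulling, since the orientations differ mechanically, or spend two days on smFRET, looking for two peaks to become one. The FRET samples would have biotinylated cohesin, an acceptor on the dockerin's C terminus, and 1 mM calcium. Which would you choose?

Your quicker option measures a molecule altered twice and credits the outcome to one alteration. Anything attached near a working surface can obstruct it, and chain ends are no exception. A dye on the protein-binding end of a Cas13 guide RNA can abolish RNA imaging, probably by upsetting folding or recognition, although it helps at the other end.

Your acceptor meets different neighbours in each orientation, so it can destabilise just one. Together with a weak mutation, it can erase a peak that survives in labelled wild type. You would declare a knockout, while the "blocked" orientation might still be the majority in your scaffolds.

So book the pulling. Measure the mutant itself with and without dye, ideally beside both forms of wild type. Use site-specific tethers, and keep only traces showing a marker domain unfolding on each partner. Convert each orientation fraction f to odds, f/(1−f). The labelled-to-unlabelled odds ratio gives the dye's bias, and the unlabelled fraction is the one to report for your scaffolds.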